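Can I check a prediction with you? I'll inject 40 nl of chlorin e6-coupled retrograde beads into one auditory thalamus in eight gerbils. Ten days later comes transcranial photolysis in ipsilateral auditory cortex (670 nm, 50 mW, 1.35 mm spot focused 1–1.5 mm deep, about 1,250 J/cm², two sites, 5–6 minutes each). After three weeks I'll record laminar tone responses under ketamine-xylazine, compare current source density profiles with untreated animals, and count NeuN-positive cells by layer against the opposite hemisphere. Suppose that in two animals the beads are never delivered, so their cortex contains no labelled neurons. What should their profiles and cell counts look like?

Without beads there is no chlorin e6 to generate singlet oxygen, so any lesion would have to come from the remaining steps. The main candidate is the light. The spot receives about 3.5 W/cm², but 670 nm is weakly absorbed by haemoglobin and water, native photosensitisers are scarce, and skull and brain scatter the beam. The large fluence arrives over minutes, while conduction and blood flow remove heat. Warming should be roughly one to three degrees, whereas killing neurons this quickly would need a rise of roughly seven degrees or more. Reversible effects on excitability or mitochondria should be long gone after three weeks.

Surgery is the other candidate. However, the skull stays intact over the illuminated sites, and a thalamic pipette track that avoids auditory cortex should damage too little tissue to alter its laminar responses. Ketamine-xylazine is shared with the untreated animals.

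Both gerbils should therefore look essentially untreated. Their profiles should show the normal early sinks in layers III/IV and near the V/VI border, followed by supragranular and infragranular activity. NeuN counts should match the opposite hemisphere in every layer, including layer VI, making these animals useful laser-only controls.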